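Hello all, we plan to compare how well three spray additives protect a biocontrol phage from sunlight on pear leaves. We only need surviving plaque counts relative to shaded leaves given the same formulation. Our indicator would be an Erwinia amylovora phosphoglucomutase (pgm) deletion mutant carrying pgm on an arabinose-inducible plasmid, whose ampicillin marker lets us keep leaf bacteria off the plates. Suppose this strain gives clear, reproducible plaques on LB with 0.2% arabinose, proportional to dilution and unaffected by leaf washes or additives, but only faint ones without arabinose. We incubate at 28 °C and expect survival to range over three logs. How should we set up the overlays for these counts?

The indicator gives clear plaques with 0.2% arabinose and faint ones without it. That makes sense if phosphoglucomutase supplies precursors for surface polysaccharides that the phage needs for efficient infection. The lawn therefore needs to stay induced during adsorption and plaque growth.

A complemented mutant might plate the phage less efficiently than wild type, but each result is a ratio against shaded leaves with the same formulation, so a constant efficiency cancels. Leaf sugars could repress the promoter, and additives could hinder adsorption, yet the counts are unaffected by either washes or additives. Proportionality with dilution also argues against killing by something other than replicating phage. I see no reason to change strains.

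Plasmid loss or arabinose depletion could blur plaques, but their reproducible clarity suggests that neither matters under these conditions. Some leaf bacteria will tolerate ampicillin, although the washes evidently have not disturbed counting. A range of three logs simply requires enough dilutions.

Sunlight-damaged phage do differ from fresh stock in one relevant way. Host photolyase may repair some of their DNA if infected cells receive light, so uneven bench lighting could alter apparent survival. This is only a possibility here, and it is easy to control.

I would use ordinary double-layer LB plates with 0.2% arabinose and the usual ampicillin concentration in both layers, growing the indicator with both supplements beforehand. I would mix 100 µl of culture at a consistent density with 100 µl of sample and 4 ml of 0.5% top agar at about 45 °C, and pour immediately. Duplicate tenfold dilutions from neat to one in a million should provide plates with 30 to 300 plaques after overnight incubation at 28 °C, each titre being divided by its matching shaded control. My one precaution would be to plate in dim light and incubate in darkness. I am confident that this will compare the three additives fairly.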